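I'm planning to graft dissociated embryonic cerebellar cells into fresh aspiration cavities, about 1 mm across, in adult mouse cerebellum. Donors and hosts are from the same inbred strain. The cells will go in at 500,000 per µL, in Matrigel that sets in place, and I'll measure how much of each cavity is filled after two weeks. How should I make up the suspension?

Rejection is the usual concern, but your shared inbred strain largely removes it. I would think more about the component that holds everything in place, because it invites adding plenty to be sure. What secures the first stage of a process can, in excess, obstruct the next. In DNA repair assays, adding target sites for the cutting enzyme Cas9 gives more breaks yet can suppress the repair being measured, probably because the enzyme stays in the way.

Likewise, abundant Matrigel might retain your cells but hinder their spreading, making them seem poor at rebuilding tissue. That is only a suspicion for cerebellum, and even in cortex, laboratories disagree.

In cortical cavities, one part Matrigel to four parts medium can set well at only about 2 mg/mL, whereas 1:2 and 1:3 can give erratic grafts with gaps. So resuspend in cold 1:4, note the lot's protein concentration, and pilot 1:3 and 1:5 beside it. Fill after bleeding stops and give it 10–30 minutes to gel. Choose by graft area, consistency and border contact at two weeks, and if a mix sets but leaves gaps, go thinner first.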